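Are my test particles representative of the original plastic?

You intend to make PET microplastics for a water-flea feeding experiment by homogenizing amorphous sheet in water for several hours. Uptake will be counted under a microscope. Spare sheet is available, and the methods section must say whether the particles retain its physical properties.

Most people would check that crystallinity matches. However, prolonged wet homogenization converts part of amorphous PET from mobile to rigid without appreciably altering crystallinity.

Compare dried particles with spare sheet by differential scanning calorimetry, using heat-capacity calibration and the first heating. The mobile fraction equals the glass-transition step, ΔCp, divided by 0.405 J/(g·K), and the rigid fraction equals one minus the mobile and crystalline fractions. A lower step at equal crystallinity reveals the conversion. Describe what the animals are fed using both amorphous fractions as well as crystallinity.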